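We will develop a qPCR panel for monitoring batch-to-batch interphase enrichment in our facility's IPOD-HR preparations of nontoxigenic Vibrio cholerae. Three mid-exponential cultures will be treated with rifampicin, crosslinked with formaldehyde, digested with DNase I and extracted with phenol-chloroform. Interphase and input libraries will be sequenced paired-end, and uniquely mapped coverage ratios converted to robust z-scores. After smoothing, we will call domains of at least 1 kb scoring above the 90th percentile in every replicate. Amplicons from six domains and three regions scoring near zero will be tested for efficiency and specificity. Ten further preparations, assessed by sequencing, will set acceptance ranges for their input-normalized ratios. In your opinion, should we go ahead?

Rifampicin is the first reagent I wonder about, because it lets elongating RNA polymerase run off while holding polymerase at promoters. Formaldehyde will fix those complexes, and they will carry DNA into the interphase alongside nucleoid proteins. Without subtracting a polymerase ChIP signal, some domains could reflect clusters of occupied promoters. That would matter if the aim were to identify silenced chromatin. Here the panel only monitors interphase enrichment, for which reproducibly crosslinked polymerase is a legitimate contributor.

Rifampicin also blocks new rounds of replication, which could shift relative copy numbers along and between the two Vibrio chromosomes. Dividing by each preparation's input should largely cancel that. Repeated sequences in the superintegron and ribosomal operons could confuse quantification, but unique mapping and amplicon specificity testing address them.

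DNase I gives me more pause, since it cuts the qPCR template while removing unprotected DNA. A fragment can be long enough to sequence yet too short to span both primers, so the two methods need not give identical ratios. However, the amplicons will be tested, and their acceptance ranges will come from ten further preparations assessed by sequencing. A target that is mostly digested away or tracks enrichment poorly should become apparent there.

Formaldehyde can also impair amplification, while phenol carryover can inhibit the polymerase and aqueous carryover can dilute the enrichment. The three regions scoring near zero provide a baseline for separating general recovery problems from lost contrast at the six domains. Sensitivity to poor crosslinking or untidy interphase collection is useful here, because those are the faults the panel should catch.

I am fairly confident that these risks are either covered or irrelevant to monitoring enrichment in the same strain under the same growth conditions. I would go ahead as planned.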